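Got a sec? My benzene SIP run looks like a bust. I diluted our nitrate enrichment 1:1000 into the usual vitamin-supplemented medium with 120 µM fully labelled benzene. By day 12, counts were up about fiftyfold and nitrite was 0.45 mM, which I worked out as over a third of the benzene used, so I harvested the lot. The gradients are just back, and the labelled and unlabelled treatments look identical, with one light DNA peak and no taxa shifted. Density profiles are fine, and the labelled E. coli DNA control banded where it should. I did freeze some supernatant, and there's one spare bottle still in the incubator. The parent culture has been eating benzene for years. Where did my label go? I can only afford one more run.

Most likely your label stayed in the benzene, and you harvested before degradation began. After a 1:1000 dilution, other community members can multiply and reduce nitrate well before the degraders become active, swamping their DNA. Fiftyfold in twelve days is suspiciously fast for anaerobic benzene degraders, and nitrite doesn't identify the electron donor, so you can't convert it to benzene used. About 3 mg/L of other organic carbon could produce your 0.45 mM. The vitamins are a likely but unproven source, and a stock solvent or impurities could also supply it.

Less likely, benzene was consumed but the cells took much of their carbon from unlabelled bicarbonate or other organics, though I'd usually expect some shift.

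Before spending the last run, I'd do this:

1. Measure benzene in the spare bottle by headspace GC against a freshly prepared 120 µM bottle with matching volumes. If it is nearly all there despite nitrite production, you have your answer. Keep incubating it, as it may yet start. Loss is less conclusive, because stoppers absorb benzene and the bottle has had longer to incubate.
2. If your frozen supernatant is from the labelled treatment and was well sealed and unacidified, have its inorganic carbon analysed for 13C against the unlabelled treatment. A third of the benzene would give up to 240 µM labelled CO2, easily seen by isotope ratio MS. Don't trust benzene measurements on thawed samples.
3. Repeat the dilution cheaply with and without unlabelled benzene, plus a vitamin-free set. Similar early counts and nitrite with and without benzene would confirm background growth, and much less without vitamins would implicate them. Check whether any stock contains ethanol or methanol.

For the final run, use actively degrading parent culture, undiluted or diluted no more than about fivefold, with minimal vitamins and no carrier solvent. Rehearse with unlabelled benzene first, following benzene, nitrate and nitrite. Nitrite may rise one-for-one with nitrate loss at first, then slow as benzene use begins, so take slowing as a cue to run the GC.

Then run labelled, unlabelled, benzene-free and sterile bottles together. Harvest each bottle on its own measured benzene loss, since replicates can start weeks apart. Take one set after about 70% of the first dose has gone and another after two or three refeeds, even if that takes months. Check for labelled CO2 before paying for gradients.

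If mineralisation is clear but growth is slight, use RNA-SIP or protein-SIP, which need less cell division.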